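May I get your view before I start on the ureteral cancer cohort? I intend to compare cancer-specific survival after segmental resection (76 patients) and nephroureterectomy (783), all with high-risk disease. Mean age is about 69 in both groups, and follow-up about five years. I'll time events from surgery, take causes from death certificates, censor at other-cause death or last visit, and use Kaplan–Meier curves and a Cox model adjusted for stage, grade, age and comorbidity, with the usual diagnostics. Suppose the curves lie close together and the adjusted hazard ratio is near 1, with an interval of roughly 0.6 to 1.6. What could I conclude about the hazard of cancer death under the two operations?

A Cox model that censors other-cause deaths estimates the cause-specific hazard, which is the rate of cancer death among patients still alive. People leave the risk set when they die of something else, exactly as that quantity requires.

At around 69, plenty will die of other causes, so do those competing deaths spoil the comparison? They would matter if you read one minus Kaplan–Meier as the actual probability of dying from cancer, which it overstates. You'd use cumulative incidence curves for that. But you're asking about the hazard, and your model is the right one for it, even if other-cause mortality differs between the groups.

So I'd conclude that you found no evidence of a difference in the adjusted hazard of cancer death between the operations. The estimate is near 1, and the data are compatible with a hazard roughly 40% lower to 60% higher after segmental resection. That is too wide to establish equivalence, so I'd report it as no detectable difference in this observational cohort, with the interval alongside.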